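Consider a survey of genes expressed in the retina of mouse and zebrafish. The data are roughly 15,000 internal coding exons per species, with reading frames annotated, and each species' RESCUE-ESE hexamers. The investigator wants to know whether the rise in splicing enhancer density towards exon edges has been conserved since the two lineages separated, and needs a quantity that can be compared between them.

A match occurs when an exon window equals a listed hexamer. Density, or matches divided by windows, is therefore the sum of the local frequencies of the listed hexamers. Edge density exceeds core density only if those hexamers are, on balance, commoner at edges. A list of edge-avoided words gives a ratio below one however many true enhancers are present, so dividing by the core cannot rescue it.

It follows that each list needs independent checks. Start with composition, comparing shared and species-specific motifs with coding sequence and verified enhancers. Many real enhancers are A-rich and C-poor, whereas most zebrafish hexamers lean the opposite way.

Next, enhancers must also encode protein, so their concentration at edges should shift amino acid usage. This is measurable without motifs. Trim exons to whole codons and halve them to prevent double counting. Divide leucine, arginine and serine into twofold and fourfold blocks, yielding 23 groups. At each end, fit frequency = a + b × distance over codons 2 to 34. Edge-preferred groups have b < 0.

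A sound list should be rich in those groups' codons. Count them in all hexamer frames and take Z = (observed − expected) / standard deviation, from random sets drawn at genomic codon frequencies. High Z should accompany low b, so their rank correlation should be negative.

Finally, correlate b between species. Fish and mammalian slopes agree closely, yet the zebrafish list's scores correlate positively with its slopes. That points to the list as the thing that differs.

Hence hold the list constant. Retest the shared motifs and the better-validated human list against each species' slopes, scan with both, and compare each flank with the core. Distrust list-dependent differences and tabulate suspect motifs separately. Synonymous shuffling preserves the amino acid signal in its null, making it a conservative secondary test.

The density bias is inferred, and the substitutes are unverified in fish. Other forces also shape edges, so agreement cannot prove function. Where slopes differ between species or vanish, borrowing motifs is unjustified.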